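At a glance, I'd have said newborn mouse pituitary cells form organoids little better than adult cells. But that holds in the rich medium developed for adults. In a pared-down one the newborn cells pull far ahead, possibly because they make several omitted factors themselves.

My lung reading is similar. Alveolar cells made from stem cells lose their identity markers when given the fibroblasts that primary cells require, so matched cultures understate the likeness. Both times, one group's support is another's hindrance.

Now for next week's job.

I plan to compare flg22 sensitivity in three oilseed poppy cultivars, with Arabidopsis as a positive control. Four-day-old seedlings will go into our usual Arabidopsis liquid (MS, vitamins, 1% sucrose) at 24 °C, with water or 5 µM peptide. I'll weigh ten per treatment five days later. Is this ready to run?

I too am giving everyone a recipe built around one participant, which risks hiding what the others can do. Arabidopsis stands where the adult and primary cells stood, and sucrose is my supposedly helpful supplement. The match is imperfect, because I'd lose a difference between treatments, so healthy seedlings would give no warning. Though the evidence is slim, sucrose medium can mask inhibition in poppy while Arabidopsis responds. I could record sensitive cultivars as insensitive.

I'll keep sugar in the germination agar and drop it from the treatment liquid. First I'll pilot 0% against 1%, each with mock and peptide, at one MS strength and refreshing neither. Without sucrose I expect around 25% inhibition. Only cultivar differences that persist there, in an independent repeat too, will go down as differences in sensitivity.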